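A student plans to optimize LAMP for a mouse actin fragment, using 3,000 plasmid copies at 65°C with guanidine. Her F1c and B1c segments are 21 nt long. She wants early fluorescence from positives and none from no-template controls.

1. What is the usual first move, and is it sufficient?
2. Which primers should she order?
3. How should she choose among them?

1. Most people would screen more designs with 20-22 nt stems. That can miss the best assay, because shorter F1c and B1c stems often run faster or cleaner.
2. She should order the original pair plus pairs with both stems trimmed at their 5′ ends to 18, 16, 14 and 12 nt, since each set has its own optimum. She should favor stem Tm above 45°C, trying 35-40°C if background persists.
3. She should monitor replicate positives and four controls per pair for 90 minutes, then keep the fastest pair whose worst control barely registers.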